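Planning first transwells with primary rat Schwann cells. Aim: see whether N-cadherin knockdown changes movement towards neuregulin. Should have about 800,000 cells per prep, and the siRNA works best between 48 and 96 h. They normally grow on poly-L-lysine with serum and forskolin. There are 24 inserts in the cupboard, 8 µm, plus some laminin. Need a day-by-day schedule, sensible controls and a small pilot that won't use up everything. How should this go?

I'll pilot with six inserts: 25,000, 50,000 and 75,000 cells, each with and without neuregulin. That leaves six each for three preps: non-targeting and knockdown cells, each with two neuregulin inserts and one without.

On day 0, I'll plate on poly-L-lysine, then transfect on day 1. On day 3, I'll coat both membrane faces with 10 µg/ml laminin and switch cells overnight to 0.5% serum without forskolin.

On day 4 (72 hours), I'll seed in 100 µl over 600 µl of that medium, with or without 10 ng/ml neuregulin below. After six hours (overnight if pilot counts are sparse), I'll fix, swab the tops and count five DAPI fields, comparing each group with its own baseline. Leftover cells will cover a knockdown blot and a laminin attachment check.

Freshly dissociated cells lack junctions, so this might miss contact-dependent effects. If the first prep shows no difference, I'll starve the next overnight on densely seeded inserts before adding neuregulin, checking parallel controls for N-cadherin at cell borders.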